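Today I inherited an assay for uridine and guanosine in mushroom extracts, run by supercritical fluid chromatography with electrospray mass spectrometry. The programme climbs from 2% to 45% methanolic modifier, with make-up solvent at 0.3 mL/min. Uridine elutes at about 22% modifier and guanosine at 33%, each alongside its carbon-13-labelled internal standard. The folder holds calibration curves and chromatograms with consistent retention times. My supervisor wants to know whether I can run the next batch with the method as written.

Starting low is the customary choice, and its weakness is that a standard eluting in nearly pure CO2 can meet a pulsing spray and pass erratic areas into every ratio. That would make me start a few points below the first analyte's modifier level. My standards, however, emerge with their analytes at 22% and 33%, so nothing I integrate reaches the source during the low-modifier stretch. I will keep the 2% start, include the normal blanks, calibrators and quality controls, and quantify from the area ratios as written.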